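Expressing a measurement relative to something that itself changes can conceal an effect or invent one.

Consider drugs that trap topoisomerase enzymes on broken DNA. The dose giving half-maximal breakage is defined by each enzyme's own maximum. A resistant variant may break hardly any DNA, yet reach half of that tiny maximum at a low dose, and so look sensitive. Measuring breakage against input DNA exposes the collapse.

**Worked case.**

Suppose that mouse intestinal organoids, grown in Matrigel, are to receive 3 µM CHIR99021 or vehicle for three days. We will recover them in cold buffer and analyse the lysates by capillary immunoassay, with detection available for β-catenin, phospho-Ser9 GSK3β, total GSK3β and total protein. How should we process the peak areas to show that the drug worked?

One possible divisor belongs to the system under attack, and if it shrinks, the quotient disguises what happened. Total GSK3β is the counterpart of the enzyme's own maximum, and total protein of the input DNA. Dividing by a diminished GSK3β peak would overstate both β-catenin and phospho-Ser9, while demanding equal peaks would reject responsive cultures.

CHIR99021 can lower GSK3β abundance as well as activity, as it does in SH-SY5Y cells at 10 µM for 24 hours. In these organoids that is only a suspicion, so measure it. In several pilot cultures, normalise each of the three peaks to total protein and compare with vehicle, ideally confirming the response by Axin2 induction. Judge success by a β-catenin rise beyond vehicle variation. Require neither equal nor reduced GSK3β, and show any phospho/total ratio beside both components, since it can rise without additional phosphoprotein.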